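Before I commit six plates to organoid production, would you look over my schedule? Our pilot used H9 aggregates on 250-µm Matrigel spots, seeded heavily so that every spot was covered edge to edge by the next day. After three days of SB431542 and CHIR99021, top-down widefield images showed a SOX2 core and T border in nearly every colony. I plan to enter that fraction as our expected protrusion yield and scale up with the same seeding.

That figure would probably count domes as protrusions and greatly overstate your yield. Spots covered edge to edge at induction rarely protrude, yet they usually develop the very staining you saw.

First take confocal side views of the pilot. Count only colonies with a localized rise above a flat base, and list colony-wide bulges as domes.

Next, run one lighter-seeded plate. Feed it the following morning and examine it that afternoon, dividing cell-covered area by spot area. You want most spots at least half occupied but with Matrigel still showing when the drugs go in. Include wells near 50%, 70% and 90%, plus a full control, because the optimum is uncertain and the guidance rests mainly on qualitative observations in one line.

Treat with 10 µM SB431542 and 3 µM CHIR99021 for three days, feeding daily. Scale up the condition with the best day-three protrusion frequency and height. For production, release protruding colonies gently without enzymes into individual low-attachment wells, and supply 20 ng/mL bFGF for six days.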